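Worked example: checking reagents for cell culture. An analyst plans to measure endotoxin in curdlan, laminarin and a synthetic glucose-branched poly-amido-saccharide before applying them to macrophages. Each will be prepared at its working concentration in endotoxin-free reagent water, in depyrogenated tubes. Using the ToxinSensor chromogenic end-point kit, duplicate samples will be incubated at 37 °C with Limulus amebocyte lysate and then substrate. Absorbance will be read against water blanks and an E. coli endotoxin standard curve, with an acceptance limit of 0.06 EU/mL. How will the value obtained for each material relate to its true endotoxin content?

I start with what the lysate actually detects. Endotoxin activates factor C, which triggers the protease cascade that cleaves the chromogenic substrate. The method suits water and injectable solutions because it assumes nothing else in the sample starts that cascade. But ordinary Limulus lysate also contains factor G, which responds to (1→3)-β-D-glucans and activates the same clotting enzyme. Nothing described here blocks that route.

Curdlan is a linear (1→3)-β-glucan and a potent factor G activator. Nanograms per millilitre can give a signal, whereas macrophage experiments typically use micrograms per millilitre. Its poor solubility is unlikely to protect against so large an excess. Clean tubes and water blanks won't reveal the problem, because the signal comes from the material itself.

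Laminarin has the same backbone, but its chains are short and somewhat branched. It is generally a much weaker activator, and some preparations inhibit factor G, so its contribution depends on the batch and concentration. The poly-amido-saccharide has an amide-linked backbone, and glucose branches alone don't make it a (1→3)-β-glucan. I therefore expect little factor G activation, although I would want to verify that it neither activates nor inhibits the assay.

So I expect curdlan to read far above its true endotoxin content, probably exceeding 0.06 EU/mL even if it is clean. Laminarin may also read falsely high, by an unpredictable amount, while the synthetic polymer is the most likely to read accurately. I would test all three with a recombinant factor C assay, or with lysate plus a glucan-blocking buffer shown to work at these concentrations. I would also spike each with endotoxin and require 50–200% recovery to check for inhibition, remembering that good recovery alone doesn't exclude a glucan signal. Only those endotoxin-specific values should be judged against the limit.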